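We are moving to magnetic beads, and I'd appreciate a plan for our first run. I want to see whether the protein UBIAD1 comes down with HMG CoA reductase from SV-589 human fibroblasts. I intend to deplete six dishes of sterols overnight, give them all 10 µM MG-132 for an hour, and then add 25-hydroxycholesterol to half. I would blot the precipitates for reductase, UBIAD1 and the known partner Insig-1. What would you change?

Drop the MG-132. Blocking the proteasome seems sensible because sterols trigger reductase degradation, but in sterol-treated SV-589 cells this pretreatment lowers the UBIAD1 recovered with reductase. It also preserves reductase and raises Insig-1 recovery, so your controls would improve while your band of interest weakened. The reason is unsettled.

1. Deplete for 16 hours in medium containing 10% lipoprotein-poor serum, 10 µM compactin and 50 µM mevalonate.
2. Give three dishes vehicle and three 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Add no geranylgeraniol, a lipid that inhibits UBIAD1 binding.
3. Lyse for 30 minutes at 4°C in PBS containing 1% digitonin, 5 mM EDTA, 5 mM EGTA and protease inhibitors.
4. Clear at 20,000×g for 10 minutes at 4°C.
5. Immunoprecipitate with anti-reductase or control IgG, and blot inputs and precipitates.

Read the UBIAD1 signal above the IgG background. You will get less reductase and Insig-1, but UBIAD1 binding appears by 30 minutes and persists as reductase declines. Accept the lighter control bands and run all six dishes without MG-132.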